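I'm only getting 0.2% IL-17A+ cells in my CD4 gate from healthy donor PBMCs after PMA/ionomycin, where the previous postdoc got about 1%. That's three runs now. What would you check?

I'd first suspect weak stimulation, usually from aging PMA or ionomycin. Healthy donors commonly give around 0.5 to 2%, so 0.2% is low, though it could be real if all three runs used one donor.

The quickest check is to add IFN-γ and TNF to the panel. Expect roughly 10 to 30% of CD4 cells to make IFN-γ and often half or more to make TNF. If those are low too, focus on the first two items below. If they're normal, look at the rest.

- Try fresh stimulants, using 50 ng/mL PMA and 1 µg/mL ionomycin for five hours at 1 to 2 million cells/mL. Keep DMSO stocks frozen in dark, single-use aliquots.
- Check that brefeldin A goes in at 5 to 10 µg/mL within the first hour. Keep saponin in the intracellular stain and washes, because its effect is reversible.
- PMA downregulates CD4, so a tight gate can miss responders. You can test this today by regating your files on CD3+ CD8-negative cells and seeing where the IL-17A+ events fall.
- The IL-17A antibody may be degraded or too dilute, especially if positives form a shoulder rather than a distinct cloud. Try a fresh, titrated PE or Alexa Fluor 647 conjugate.
- The cells may differ. Rest thawed PBMCs, use a viability dye, and add CD45RO, since donors with mostly naive cells make little IL-17A.

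For the next run, compare old and fresh stimulants on two or three donors, ideally including a frozen vial the postdoc tested. Include unstimulated wells and collect at least 50,000 CD4 events.

Also open the postdoc's original analysis and protocol. A memory CD4 denominator alone could double the percentage, and IMDM can give higher IL-17A responses than RPMI. If their donor gives about 1% in your hands, your assay is fine and your donors are simply lower.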